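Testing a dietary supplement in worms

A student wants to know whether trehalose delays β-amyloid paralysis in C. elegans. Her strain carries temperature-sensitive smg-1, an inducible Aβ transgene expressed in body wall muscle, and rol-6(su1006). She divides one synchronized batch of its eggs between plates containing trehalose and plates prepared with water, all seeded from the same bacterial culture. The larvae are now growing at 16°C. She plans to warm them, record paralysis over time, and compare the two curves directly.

The direct comparison is appropriate. Co-injection markers complicate this assay when the groups carry different ones. Rollers paralyze later than worms with the same Aβ construct and an intestinal GFP marker, so they can seem protected beside a GFP control. Here every animal comes from one strain. The Roller marker is present on both sides, and the water plates are the proper reference. No additional strain or correction is required.

The student should proceed in the ordinary way.

1. Prepare three populations for each treatment, with more than 100 animals per treatment altogether. Code the plates so that the scorer does not know which contain trehalose.
2. When the larvae reach the third stage, transfer all plates from 16°C to 25°C together.
3. Begin observations 12 to 18 hours later, using a pilot with this strain to choose a time before paralysis starts. Count every two hours, applying the same criterion for paralysis throughout.
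4. Graph the fraction not paralyzed against hours since transfer. The point at which each curve crosses one half is its T50.
5. Calculate T50(trehalose) minus T50(water). A positive difference means that paralysis came later on the supplement.
6. Perform the whole assay at least three times. Take the difference within each run, because absolute timing can vary between days, and report the mean difference and its spread.
7. Harvest parallel plates about 24 hours after transfer for an Aβ immunoblot. Add the monomer and oligomer signals over each entire lane and divide by the loading signal.

A consistent delay can be attributed to the trehalose treatment. The blot then helps to interpret it. If treated animals contain less Aβ, the supplement may simply have reduced the amount of peptide. If the amounts are similar, lower expression is an unlikely explanation for the delay.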